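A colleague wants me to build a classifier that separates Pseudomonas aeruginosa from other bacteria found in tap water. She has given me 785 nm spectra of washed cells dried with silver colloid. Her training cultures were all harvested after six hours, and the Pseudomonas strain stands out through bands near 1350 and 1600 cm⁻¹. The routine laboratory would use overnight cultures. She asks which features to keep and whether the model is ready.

What dries onto the silver seems to be whatever the cells held when harvested, and that can include a secreted pigment despite washing. Her best features may therefore be pyocyanin. It can dominate around six hours and be insignificant in older, visibly blue-green cultures, so a model could pass cross-validation and still miss overnight Pseudomonas.

I will assign the bands before selecting features, comparing full spectra with pyocyanin, adenine, guanine and uracil on her colloid. The release explanation is not directly proven, so I also want sterile medium, filtered final wash and supernatant from undried cells with colloid. These should lack the bands.

Next I need several isolates, since some may give nucleobases even at six hours. I will request roughly 3-, 6- and 24-hour harvests from a fixed inoculum, all adjusted to optical density 0.3, in triplicate on three days. Validation will hold out whole isolates and days, separately at each age. Then we either fix routine harvesting at an age that works reproducibly or retrain on overnight cultures.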